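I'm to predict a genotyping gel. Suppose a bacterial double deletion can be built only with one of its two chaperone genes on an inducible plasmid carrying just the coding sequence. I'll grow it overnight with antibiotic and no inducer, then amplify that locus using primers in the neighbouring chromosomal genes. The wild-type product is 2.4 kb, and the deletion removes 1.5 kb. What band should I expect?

The helper from construction is still aboard, which makes me pause. A strain can need help to arise and none to survive, and leaving the helper in risks enough background expression to soften a null phenotype.

For that to mislead me, though, my readout would have to depend on the protein or the cells' physiology. Mine is the distance between two chromosomal primer sites, neither of which is on the plasmid. The chaperone may well leak, and the plasmid may well be dispensable, but neither changes that distance. I'll run the PCR on the culture as planned and expect 0.9 kb.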